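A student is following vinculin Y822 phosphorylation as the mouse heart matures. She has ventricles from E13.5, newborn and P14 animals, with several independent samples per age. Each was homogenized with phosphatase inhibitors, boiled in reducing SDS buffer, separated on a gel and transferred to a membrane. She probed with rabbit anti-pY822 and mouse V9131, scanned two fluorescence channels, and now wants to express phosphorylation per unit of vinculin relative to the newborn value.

The calculation follows from what each antibody can bind. Dividing phospho-signal by total signal requires the total antibody to count modified and unmodified molecules alike. That requirement fails in fixed sections of developing mouse heart, where V9131 misses the cytoplasmic pY822 puncta, possibly because conformation conceals its epitope. These samples, however, were boiled in SDS. The protein has been unfolded and separated from its partners, and both pools run in the vinculin band. Ordinary band normalization applies.

1. Let a lane contain an amount N of transferred vinculin, of which a fraction f is phosphorylated at Y822. N varies with expression, loading and transfer.

2. The phospho-channel records P = a × f × N + Bp, where a combines antibody binding and detector response, and Bp is local background.

3. The total channel records T = b × N + Bt, with its own response b and background Bt. The whole of N appears here because the denatured pools are detected together.

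4. Both equations assume a linear response. Run a lysate dilution series and use loads for which each signal rises proportionally, without saturated pixels.

5. Integrate the vinculin band, near 117 kDa, with matching boxes in both channels. Estimate each background from an equal area of adjacent membrane.

6. Subtract and divide to obtain R = (P − Bp)/(T − Bt) = (a/b) × f. N cancels, removing differences in the amount of vinculin per lane.

7. Divide each R by the mean newborn R on the same membrane. The factor a/b cancels, leaving f divided by the mean newborn f.

8. Plot these values by age, treating each independent sample as one replicate.

The result is the fold change she wants, and it is expected to decline with age. It gives no absolute percentage, because a/b remains unknown.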